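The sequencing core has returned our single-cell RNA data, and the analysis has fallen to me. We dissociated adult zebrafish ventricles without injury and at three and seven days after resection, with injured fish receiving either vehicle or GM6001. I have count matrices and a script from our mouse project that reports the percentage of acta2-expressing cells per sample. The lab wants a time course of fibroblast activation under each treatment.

The script needs a different definition of activation. After resection, the zebrafish epicardial/fibroblast population upregulates postnb and fn1a/b while acta2 shows no detectable rise. In tissue, the surplus Acta2+ cells under GM6001 are negative for a col1a2 reporter. Switching to sequencing leaves that biology unchanged, so I could miss the real response and credit fibroblasts with another population's signal.

I will assign identities first, without using acta2. Together, tcf21 and col1a2 will locate epicardium and fibroblasts, while fli1a will separate endothelium. That separation matters because endocardium expresses col1a2 and pdgfra, and endothelial cells form nearly half the uninjured ventricle, against 1–2% for epicardium and fibroblasts.

My main plots will show postnb and fn1a/b within the epicardial/fibroblast population, alongside its abundance in each sample.

Separately, I will remove vascular smooth muscle and divide acta2-positive fibroblasts by all remaining acta2-positive cells. I expect a small share, but transcripts can go undetected and the staining evidence covers just one reporter during the first week. I will check sections with two fibroblast markers, and I will not name any cluster "myofibroblast-like" from acta2 alone.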